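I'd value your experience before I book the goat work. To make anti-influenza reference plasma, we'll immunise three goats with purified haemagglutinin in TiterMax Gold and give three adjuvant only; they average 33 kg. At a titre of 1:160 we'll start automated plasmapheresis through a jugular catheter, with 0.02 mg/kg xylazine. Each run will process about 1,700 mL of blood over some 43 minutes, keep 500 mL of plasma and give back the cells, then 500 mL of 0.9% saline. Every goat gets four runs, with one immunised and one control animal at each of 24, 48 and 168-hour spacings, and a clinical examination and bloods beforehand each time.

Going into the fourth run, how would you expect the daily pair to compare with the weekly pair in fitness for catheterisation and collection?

I'll start with volumes. A 33 kg goat has roughly 2.3 L of blood and 1.6 L of plasma, so each run removes about 30% of circulating plasma. Cells and fluid are returned, leaving protein as the main cumulative loss.

Could clotting fail by the fourth day? Fibrinogen recovers over days, and allowing for ordinary synthesis, I roughly estimate 60 to 70% of baseline after three daily runs. Troublesome puncture bleeding generally needs fibrinogen below about 1 g/L or other factors below about 30%. Healthy goats should stay above both, particularly as inflammation from adjuvant and catheterisation tends to raise fibrinogen.

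Albumin is replaced more slowly, but over half lies outside the circulation and buffers the loss. I would expect a fall of roughly a fifth to a quarter, whereas oedema usually requires something nearer a halving. The daily pair's jugulars also get less healing time, although careful placement and alternating sides should limit that to minor bruising.

I would therefore expect both pairs to be clinically fit for the fourth catheterisation and collection, with little practical difference. The daily pair will probably have lower total protein, albumin, globulin and fibrinogen, while the weekly pair should be near baseline. I would include albumin, fibrinogen and packed cell volume in the planned bloods, with deferral limits agreed with your vet, and go ahead with the booking.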